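Uptake curves are fitted to learn how quickly plastic particles absorb pollutants. Absorption often has an early burst and a slow tail, and a lone exponential starting at zero covers both by overstating the rate. Whenever a model has too few terms, neglected behaviour can contaminate the numbers it reports.

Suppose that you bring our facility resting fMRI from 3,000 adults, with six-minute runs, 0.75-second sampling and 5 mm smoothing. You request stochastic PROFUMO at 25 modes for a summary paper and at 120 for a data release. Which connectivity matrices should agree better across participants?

Both requests cap the number of time courses. The tighter cap resembles the lone exponential: distinct activity within each broad network has nowhere to go, and probably emerges as spurious edges that differ by participant. Your summary paper could understate how much people share.

Expect the 120-mode matrices to be sparser and to agree far better, despite the short runs. This method retains broad networks as it adds overlapping modes for their subcomponents. Agreement alone doesn't establish accuracy, since the group prior may contribute.

The prediction also depends on those additions surviving. Classic PROFUMO can prune a fit to roughly 40 modes, and selecting the stochastic version is no guarantee. Before comparing matrices, count non-empty, non-artefactual modes and correlate subject maps with group maps. Values below 0.1 suggest noise, while those above 0.99 suggest reversion to the prior.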